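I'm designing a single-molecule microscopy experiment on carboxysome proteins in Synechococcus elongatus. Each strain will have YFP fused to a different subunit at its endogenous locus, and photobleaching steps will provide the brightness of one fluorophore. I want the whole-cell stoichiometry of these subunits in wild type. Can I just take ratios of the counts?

Check each fusion against wild type first. In this species under constant light, C-terminal mNeonGreen-3xFLAG leaves some proteins at about half their usual abundance. YFP may behave differently, so don't borrow that factor, but unequal losses would distort your stoichiometry.

Grow replicates of each fully segregated, markerless line alongside wild type. Measure each subunit's tagged-to-wild-type ratio by mass spectrometry of peptides present in both versions. Normalize to total protein, since binding partners could shift too. Divide each count by its own ratio wherever that clearly departs from one, and then calculate the stoichiometry.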